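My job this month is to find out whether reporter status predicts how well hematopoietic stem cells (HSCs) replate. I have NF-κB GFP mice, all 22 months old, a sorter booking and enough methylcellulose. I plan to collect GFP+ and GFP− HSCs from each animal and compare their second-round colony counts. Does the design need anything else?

I remember that this kind of reporter can mislead. In one NF-κB GFP line, a smaller fraction of HSCs is green in old mice than in young ones, even though endogenous signs of basal signaling, assayed separately, go up. If I were ranking ages by pathway activity, I would need several of those measures, such as Il6 mRNA and surface IL-6R and TLR4.

But my mice are all one age, and GFP merely decides which tube a cell goes into. The outcome is colony formation, which I count directly. Nothing in that comparison requires me to infer how basal signaling changes over life.

I will plate 500 GFP+ or 500 GFP− HSCs in methylcellulose, harvest after twelve days, and replate 5,000 cells. Twelve days later I will count colonies and compare the two fractions within each mouse. A difference would show that reporter status predicts replating at this age, without showing that green cells leave the HSC gate in the animal. Prediction is all I need, so the sort goes ahead as designed.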